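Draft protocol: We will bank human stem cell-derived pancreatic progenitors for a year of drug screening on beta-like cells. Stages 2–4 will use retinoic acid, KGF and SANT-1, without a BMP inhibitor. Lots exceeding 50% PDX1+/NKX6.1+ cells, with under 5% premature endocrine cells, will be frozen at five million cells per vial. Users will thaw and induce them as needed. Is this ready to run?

Comments: The release test counts units, whereas users need those units to act. A count includes defective members whenever their defect lies in something it doesn't test. Batches of antiviral interfering influenza particles can thus show normal counts but weak suppression, probably because particles lacking the active segment are counted too.

Here the tally is double-positive cells and the activity is endocrine differentiation, so the bank could pass and still leave the screen without cells. In the absence of BMP inhibition, these very cells can express intestinal genes and give almost no C-peptide induction. The limit on premature endocrine cells offers no protection. Please make these changes before banking.

1. Stain PDX1, NKX6.1 and CDX2 together after stage 4, with definitive endoderm as the negative control.
2. Record the CDX2+ fraction of double-positive cells. No cutoff is validated, so set yours against eventual yield.
3. If the fraction is high, test 50 ng/mL Noggin for all of stages 2–4, checking that progenitor numbers hold up.
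4. Don't release on low CDX2 alone, which a short early course of LDN193189 produces with no endocrine benefit. Induce a sample, and approve the recipe on C-peptide+/NKX6.1+ yield.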